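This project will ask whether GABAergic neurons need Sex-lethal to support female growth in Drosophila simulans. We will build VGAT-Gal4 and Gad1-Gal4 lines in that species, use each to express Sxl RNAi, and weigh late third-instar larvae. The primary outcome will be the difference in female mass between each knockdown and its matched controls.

The two drivers will be analysed separately, and agreement will not count as evidence of a common cell type. In third-instar D. melanogaster, the characterised lines are only partly GABA-positive, and VGAT-Gal4 alone includes the insulin-producing cells (IPCs), where Sxl promotes female growth. Our new lines need their own mapping.

We will cross each to a membrane GFP reporter and stain for GABA and Ilp2, both when growth first diverges and in late third instar. These images will establish expression only.

To test function, we will build an Ilp2-Gal4 line and knock Sxl down in IPCs, whatever insulin signalling assays show. For that driver and any other that labels IPCs, we will attempt to protect them with Ilp2-driven LexA and lexAOP-Gal80, an adaptation still to be validated in this species. Sxl staining will verify protection, and masses will be compared by sex with no-RNAi and no-LexA controls.

Rescue will implicate IPCs for that driver. Any deficit remaining despite protection will prompt mapping of its other cells. We will report requirements by driver name until the GABA-positive subset is shown to be responsible.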